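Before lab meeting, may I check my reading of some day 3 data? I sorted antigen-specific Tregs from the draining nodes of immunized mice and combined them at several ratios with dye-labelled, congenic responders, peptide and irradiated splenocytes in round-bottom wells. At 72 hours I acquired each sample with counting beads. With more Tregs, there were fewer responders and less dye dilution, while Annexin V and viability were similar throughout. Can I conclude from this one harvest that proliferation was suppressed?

Yes, you can. A single harvest becomes misleading when responders are sampled from a lymph node in a living animal. Divided cells emigrate from control nodes, and antigen-specific Tregs appear to hold them back, so that design needs consecutive days and several organs. Your responders spent the whole assay in wells. They had nowhere to go, and the origin of the Tregs does not change that.

Proceed with the standard analysis. Gate live responders by their congenic marker so that unlabelled Tregs and splenocytes are not mistaken for highly divided cells. Convert events to absolute counts using the beads. Where the peaks can be fitted, calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i and the undivided peak as generation zero. Plot counts and index against the Treg ratio, using stimulated responders alone as the reference, and show the variation between independent preparations.

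A dose-dependent fall in both numbers and division, with no rise in death, supports the conclusion that these Tregs suppressed proliferation in culture at 72 hours.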